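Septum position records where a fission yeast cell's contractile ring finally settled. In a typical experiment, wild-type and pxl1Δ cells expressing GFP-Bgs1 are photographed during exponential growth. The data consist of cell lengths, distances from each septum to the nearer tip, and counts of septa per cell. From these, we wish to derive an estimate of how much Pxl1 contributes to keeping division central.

Begin with one cell of length L. Its midpoint lies at L/2, so a septum at distance d from the nearer tip has percent offset 100 × (L/2 − d)/L. Plot these offsets and let F be the fraction above 10%.

Next consider what generates F. Wild-type rings stay anchored, giving a value near zero. Rings lacking Pxl1 slide until primary septum appears, giving roughly 0.3 when Bgs1 is untagged. Because Bgs1 makes that septum, tagging it alters a participant in the process being measured. GFP-Bgs1 in fact partially suppresses the mutant's sliding and septation defects, although greater enzyme stability or activity remains an unproven explanation.

The tag thus lowers F in the mutant but cannot lower it appreciably in wild type. We must distinguish two contrasts:

T = F(tagged mutant) − F(tagged wild type)

U = F(untagged mutant) − F(untagged wild type)

The photographs supply T, whereas the question asks for U, which is probably larger. The procedure follows.

1. Obtain all four strains with other markers identical. Two lack the fusion, so score all four with Calcofluor White.
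2. Determine F in replicate cultures, and record singly septated and multiseptated frequencies separately.
3. Report U as the effect and B = T − U as the tag bias, with a confidence interval across replicates. Negative B indicates suppression, and positive B indicates aggravation. Treat the septation frequencies likewise.
4. Since final position does not prove movement, image a ring marker roughly every three minutes from spindle appearance. Leave Bgs1 untagged and validate the marker against the untagged mutant.

B is specific to the fusion and mutant. Support for pxl1Δ suppression is limited to one construct, and reported rescue of an rng2 mutant justifies testing other ring mutants without presuming the outcome. When only T is available, name the background and present it as a probable underestimate. A small T cannot establish a small role for Pxl1.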